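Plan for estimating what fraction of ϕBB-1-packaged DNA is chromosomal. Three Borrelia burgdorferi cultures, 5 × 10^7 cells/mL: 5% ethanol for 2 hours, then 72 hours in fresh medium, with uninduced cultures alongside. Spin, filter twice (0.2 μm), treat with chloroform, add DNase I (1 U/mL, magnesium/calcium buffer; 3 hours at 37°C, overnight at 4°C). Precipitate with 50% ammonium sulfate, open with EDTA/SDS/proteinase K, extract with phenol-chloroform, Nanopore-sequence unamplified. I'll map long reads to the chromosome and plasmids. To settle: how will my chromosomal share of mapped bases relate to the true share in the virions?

The chromosomal share of mapped bases should be a good approximation of the true share in the virions.

Free DNA from lysed cells could inflate it, but only by surviving the nuclease in pieces long enough to sequence and map. At 5 × 10^7 cells/mL, with a genome of about 1.5 Mb and several copies per cell, even complete lysis would release at most roughly 1 μg/mL. One unit of DNase I digests about 1 μg in ten minutes under standard conditions, so three hours at 37°C with magnesium and calcium gives a wide margin, before counting the overnight step. Spinning and double filtration remove cells, and chloroform disrupts membrane vesicles that might shelter DNA. Any remaining scraps will be very short and contribute few mapped bases beside packaged molecules of roughly 30 kb. Carryover should therefore be too small to change the estimate materially.

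The capsids are opened only after digestion, with EDTA, SDS and proteinase K stopping the nuclease. Sequencing without amplification avoids PCR bias, and counting bases weights each source by its amount of DNA. Reads ambiguous among the similar cp32 plasmids still count as plasmid.

For each induced culture, divide chromosomal bases by all bases mapped to the chromosome and plasmids, then report the mean and range of the three. The uninduced preparations should yield much less DNA, reflecting spontaneous phage release.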